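A hasty reader would say that all the antibacterial activity honey loses on adding catalase was due to its peroxide, which this enzyme destroys. But catalase can also weaken inhibition by methylglyoxal, another ingredient, for reasons still unsettled. The subtraction can therefore overstate peroxide's share.

In general, when a treatment diminishes two contributors, assigning the whole loss to one enlarges it at the other's expense.

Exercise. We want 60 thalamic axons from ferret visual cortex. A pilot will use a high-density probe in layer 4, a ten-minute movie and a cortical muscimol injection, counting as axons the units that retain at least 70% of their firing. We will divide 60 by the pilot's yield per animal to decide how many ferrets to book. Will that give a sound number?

Solution. Muscimol corresponds to catalase, cortical neurons to peroxide, and thalamic axons to methylglyoxal. The likeness is in the bookkeeping, since the axons may be affected quite differently, perhaps by losing cortical feedback to the thalamus. Any that slow substantially will be scored as local cells. The yield would be too low, and we would book too many animals or abandon a feasible project.

In mice, these axons can lose about four-fifths of their firing under cortical muscimol. Not every lab finds this, so the pilot must test it in ferrets. Count a putative axon when it keeps some activity among nearly silent neighbours and its averaged multichannel waveform has a broad second peak lasting more than 1 ms. Use no universal rate cutoff. Then inject tetrodotoxin into the visual thalamus, which should stop true axons, and divide 60 by the confirmed yield per animal.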